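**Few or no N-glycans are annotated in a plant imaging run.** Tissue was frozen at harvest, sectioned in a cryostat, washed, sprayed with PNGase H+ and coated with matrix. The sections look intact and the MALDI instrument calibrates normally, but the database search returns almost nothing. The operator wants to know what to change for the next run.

**Suspect the unfixed tissue first.** Without crosslinks, glycoproteins may be rinsed off, or their glycans may be inaccessible once dehydrated. Extra enzyme or laser power cannot recover lost material.

**Make paraffin blocks from spare intact tissue.** Frozen stock is suitable. Immerse it in 10% formalin for 24 hours, rinse, dehydrate, clear in xylene and embed. Section at 7 µm, bake, dewax and rehydrate.

**Keep the slide acidic.** After half an hour of steam retrieval in citraconic buffer near pH 3, dry it immediately in a desiccator. The water exchange in PNGase F protocols works against PNGase H+, whose optimum is around pH 2.6. Then digest and apply matrix.

**Verify the remedy on one section.** The cause is unproven and laboratories report mixed outcomes, so it may not apply to your tissue. Nodules can give a couple of dozen compositions on a very high-resolution instrument, including xylosylated and core-fucosylated ones. If only cryosections remain, on-slide fixation might help, but it needs validation against a paraffin control.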